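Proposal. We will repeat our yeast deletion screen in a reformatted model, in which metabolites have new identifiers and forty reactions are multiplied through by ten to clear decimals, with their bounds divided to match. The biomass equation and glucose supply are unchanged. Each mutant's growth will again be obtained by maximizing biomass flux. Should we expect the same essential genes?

Review. Changing the units of some variables before an optimization can change its answer, if the objective adds those variables together. That happens with MOMA: tenfold coefficients give a tenth of the flux, the reaction counts for less in the summed distance, and a deletion can switch between viable and lethal.

Your objective, however, is a single flux. Every steady state of the old model has a counterpart in the new one, with forty fluxes divided by ten and exactly the same biomass production. The matching bounds ensure that no state is gained or lost, so the maximum cannot move. Expect the same growth rates, within solver tolerance, and the same essential genes. Flux balance analysis needs no scaling correction, and the screen can proceed as proposed.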